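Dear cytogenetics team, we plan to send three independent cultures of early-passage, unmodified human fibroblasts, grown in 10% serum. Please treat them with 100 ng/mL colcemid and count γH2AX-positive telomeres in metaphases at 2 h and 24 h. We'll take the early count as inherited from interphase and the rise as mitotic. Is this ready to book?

Thanks for the outline. Your early sample represents the past only if the treatment hasn't yet had time to act, so we check such requests for anything that could hurry the response. Some TRF2 substitutions seem to do so, producing mitotic foci within 2 h that then pass for interphase damage.

Your cells have unaltered shelterin, and under this arrest they should take the normal four hours or so to begin deprotection. The first harvest falls comfortably before that, so your interpretation is sound.

Go ahead and book. We'll score 15 metaphases at 2 h and 30 at 24 h per culture, and return both means and their difference.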